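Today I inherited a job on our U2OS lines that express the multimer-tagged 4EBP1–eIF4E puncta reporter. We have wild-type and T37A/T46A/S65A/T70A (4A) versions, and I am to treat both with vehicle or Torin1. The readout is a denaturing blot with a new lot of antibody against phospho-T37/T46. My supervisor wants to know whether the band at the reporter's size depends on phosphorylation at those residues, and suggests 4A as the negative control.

Is 4A enough for this? It causes trouble when puncta are the readout and it is assumed to be fully on. It can still gain puncta under mTORC1 inhibition, probably because other regulated sites affect binding. Reports on that differ between labs, so I would check it with and without Torin1 before using this line as an imaging standard.

My readout, though, is antibody recognition of T37 and T46 on denatured protein. Both residues are alanine in 4A and cannot carry phosphate, whatever happens elsewhere on the molecule. Binding to eIF4E doesn't enter into it. So 4A is the right control, and I'll proceed as suggested.

1. I'll plate both lines and the parental cells at similar density in complete medium, aiming for comparable reporter expression.
2. I'll give each vehicle or Torin1, using our established dose and duration.
3. I'll lyse on ice with protease and phosphatase inhibitors, measure protein, and heat equal amounts in SDS sample buffer.
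4. I'll run duplicate gels, transfer, and block. One membrane gets the new antibody, and the other gets antibodies against the reporter's tag and a loading control.
5. I'll locate the fusion by its tag and its absence from parental cells. It will run well above endogenous 4EBP1, which should still give a phospho signal in the fed 4A line.
6. Using unsaturated exposures, I'll divide the fusion's phospho signal by its tag signal, then repeat with independent cultures.

The lot passes if fed wild type gives a clear band that weakens with Torin1, while 4A gives only background despite a good tag signal. A phospho band at the fusion's size in 4A would mean the antibody recognizes something besides its stated target. I don't need any new constructs.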